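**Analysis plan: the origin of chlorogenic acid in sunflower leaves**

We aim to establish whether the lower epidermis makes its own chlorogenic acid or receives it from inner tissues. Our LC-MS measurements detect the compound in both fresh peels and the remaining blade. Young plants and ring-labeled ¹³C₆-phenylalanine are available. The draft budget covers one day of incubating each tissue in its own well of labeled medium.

We will replace the separate wells with whole-leaf feeding and dissect only at harvest. Isolated epidermis can lose its metabolites and falsely appear inactive. In lupin, nearly the entire alkaloid pool disappears within hours. Because death, metabolism or export could be responsible, sampling the medium is no sure remedy.

1. **Check the material.** The evidence for this design comes from one lupin cultivar, so we will pilot uptake and timing in sunflower. We will trust no isolated tissue without comparing its unlabeled chlorogenic acid before and after incubation.

2. **Feed whole leaves.** Cut petioles will stand continuously in labeled phenylalanine, initially 5 mM in water, under normal growth conditions. Controls will receive unlabeled phenylalanine.

3. **Harvest, then peel.** We will take at least three leaves each at 0, 6, 10, 18 and 24 hours. The lower epidermis and remainder will immediately be frozen separately in liquid nitrogen.

4. **Sample the interior.** The remainder includes upper epidermis. We will mount a portion upper side down on a slide, freeze it on dry ice and scrape off mesophyll with some veins.

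5. **Quantify.** We will measure labeled phenylalanine and both forms of chlorogenic acid by LC-MS, normalized to tissue mass and an internal standard.

6. **Compare tissues at each time.** The outcomes are labeled product abundance and percent labeling, 100 × labeled / (labeled + unlabeled). A candidate source should lead in both, since a small existing pool can inflate the percentage. Early harvests matter most because transport blurs differences. Faint labeling will prompt longer feeding.

7. **Examine delivery.** If the leading tissue also holds more labeled phenylalanine, supply may explain its lead. Equal or lower levels argue against that.

8. **Confirm independently.** Feeding cannot exclude rapid import. We will name a source only if pathway gene expression in fresh fractions or early mass spectrometry imaging agrees.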